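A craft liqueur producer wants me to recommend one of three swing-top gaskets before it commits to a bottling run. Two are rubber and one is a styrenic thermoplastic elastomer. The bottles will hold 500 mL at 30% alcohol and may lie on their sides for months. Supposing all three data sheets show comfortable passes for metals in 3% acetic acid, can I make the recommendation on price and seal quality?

I can't rank them yet, because these gaskets will touch alcohol and I would have only acid figures. A styrenic elastomer with hardly measurable lead in acid can give more than a hundredfold that amount in 50% ethanol. Picking rubber wouldn't settle it either, as rubber can go over on nickel in ethanol only.

I'll request samples and run 50% ethanol beside 3% acetic acid, since either may be worse for a given metal. Each gasket gets separate duplicates in each liquid, immersed at 2 mL per cm² for ten days at 40 °C, with gasket-free blanks throughout. The bottling date has to allow for that, because a 24-hour soak could miss the lead. If a blank is up or a pair diverges, I'll track down the source and rerun.

For each metal I'll carry forward the higher concentration. Assuming equal release per area, the bottle estimate is that concentration × (exposed gasket area in cm² ÷ 500 mL) ÷ 0.5 cm²/mL.

I'll drop any gasket above 10 μg/kg lead, 20 nickel, 1,000 aluminium or 5,000 zinc, then choose among the rest on sealing and cost.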